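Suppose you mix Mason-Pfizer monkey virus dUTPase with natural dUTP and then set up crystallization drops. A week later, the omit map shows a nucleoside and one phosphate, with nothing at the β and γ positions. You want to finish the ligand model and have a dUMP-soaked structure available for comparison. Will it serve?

**Diagnosis:** The enzyme has hydrolysed the dUTP, and the site contains dUMP. The soaked structure is a suitable reference.

Such a reference misleads when this enzyme is co-crystallized with α,β-imido-dUTP and caught partly reacted. Those maps have an additional peak next to the α-phosphorus, which is filled by the product pose from fully aged analogue co-crystals and missed by the soaked pose. Your preparation began with natural dUTP, however, and mixing that with the enzyme before crystallization gives the same pose as soaking. There is no reason to grow analogue crystals for this job.

**Remedy:** Superpose the soaked structure using the protein atoms, and copy its dUMP into your model. Remove any triphosphate carried over from the starting coordinates, since there is no density to support it. Refine with ordinary tetrahedral phosphate restraints, add well-defined waters, and inspect the difference map as you would for any ligand. Report the structure as the dUMP product complex.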